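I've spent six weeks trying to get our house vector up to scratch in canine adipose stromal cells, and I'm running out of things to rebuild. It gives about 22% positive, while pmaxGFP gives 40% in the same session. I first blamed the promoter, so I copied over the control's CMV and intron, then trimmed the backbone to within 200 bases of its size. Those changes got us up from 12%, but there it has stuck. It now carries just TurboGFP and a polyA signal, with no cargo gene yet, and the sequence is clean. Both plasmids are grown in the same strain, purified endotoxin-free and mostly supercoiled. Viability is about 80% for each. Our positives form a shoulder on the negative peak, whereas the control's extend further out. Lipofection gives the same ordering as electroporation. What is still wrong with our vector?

Possibly nothing. My best bet is that your vector gets in fine but TurboGFP gives less fluorescence per cell than maxGFP. A shoulder means the gate cuts through a dim population, so 22% probably undercounts your transfected cells. I'd consider these causes, in order:

1. The reporter or its translation differs. Although these are closely related copepod proteins, TurboGFP can read dimmer and score fewer positives in the same backbone, possibly because maxGFP forms stable aggregates. Also check for a destabilizing PEST tail, weak Kozak context or upstream start codon, all of which pass sequencing against your own map.
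2. The 3′ end yields less mRNA. If your UTR and polyA signal differ, use the control's.
3. The copied intron splices poorly in its new context. RT-PCR across it will tell you, and restoring the original flanks should fix it.

Before rebuilding anything else, put your TurboGFP, with its Kozak context, into the pmax backbone. Check DNA concentrations by dye-based assay, then transfect all three plasmids at equal molar amounts, comparing percentage and brightness within each session on three separate days. If the two TurboGFP plasmids match and both trail pmaxGFP, the gap comes from the reporter insert and your backbone is fine.

If yours still trails with identical reporters, cotransfect each with the same red plasmid, including single-color controls. Similar red percentages with weaker green among the red cells point to expression, so work through causes 2 and 3. If red also falls with your vector, suspect the prep or a response to the backbone, and try a fresh prep first.

If none of that closes the gap, put your cargo into the pmax backbone, license permitting. And if the cargo will replace GFP anyway, test it now by antibody staining or function, because your vector may already be good enough.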